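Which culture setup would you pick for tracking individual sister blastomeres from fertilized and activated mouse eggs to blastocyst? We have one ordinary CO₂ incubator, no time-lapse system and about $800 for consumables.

I'd use one blastomere per well of a round-bottomed 96-well plate, in a single-step human IVF medium such as SAGE 1-Step (G-TL or Global also work). It's cheap, identities stay secure, and daily inspection is enough to track each sister's outcome. KSOM with amino acids is the usual mouse choice, but split parthenotes can fail in it even when intact parthenotes and split fertilized embryos do well, which would wreck your comparison.

Use 75 µl per well without oil, in a well-humidified incubator. Equilibrate overnight at 37°C and 6% CO₂, aiming for pH 7.2 to 7.4. Split within five hours of first cleavage, keep sisters in adjacent wells, and put both embryo types in every plate. Include a few intact embryos of each type as controls, and diploidize the activated eggs with 5 µg/ml cytochalasin B so that you aren't just measuring haploidy.

Leave the medium unchanged and photograph once a day, keeping each plate out for only two or three minutes. Score at about 96 and 120 hours after fertilization or activation, as the blastocysts will be small and some will be late. Record whether both, one or neither sister succeeds, and treat the pair as your unit.

As a rough budget, allow $300 for two culture media and M2, $50 for oil for handling drops, $150 for plates and pipettes, and $200 for hyaluronidase, acid Tyrode's and activation reagents, leaving $100 spare. Buy small bottles of medium, since it ages quickly.

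If single blastomeres do poorly while intact controls thrive, try another medium first. Then try 5 µl drops under embryo-tested mineral oil, pressing one microwell per drop into the dish with an aggregation needle, which keeps the cells together and easy to find. Several wells under a shared 20 µl drop may improve development further, but a jolt can swap identities. Commercial microwell dishes are worthwhile mainly if you later get time-lapse. If you can borrow a sealed chamber and a premix of 5% O₂, 6% CO₂ and balance nitrogen, that's the upgrade I'd take first.

Do a pilot with ten fertilized pairs, plus about 25 parthenote pairs in each of two media, since the best medium may vary between labs. Size the real comparison from a cautious estimate of the fraction of parthenote pairs giving two blastocysts. Rinse your pipette in BSA-containing medium first, because naked blastomeres stick readily to glass.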